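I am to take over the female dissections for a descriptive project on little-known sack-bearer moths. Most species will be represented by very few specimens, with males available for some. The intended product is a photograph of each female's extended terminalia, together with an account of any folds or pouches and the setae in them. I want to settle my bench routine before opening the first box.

A picture of extended terminalia comes at the end of a chain of soaking, cleaning and pulling, and it records whatever survives that chain. In Micrallo minutus, a pouch beside the papillae anales can start out stuffed with loose setae and lose the bulk of them when the last segment is drawn out. The movement itself likely ejects them. That species has unusual genitalia for its family, so I should inspect each of mine without assuming that it matches.

My first act with any unfamiliar female will be to photograph the tip while it is retracted. This costs little, and I cannot go back for it later. Brushing, squeezing and flushing can wait.

For the first few females with lodged setae, I will repeat the same views twice, once after handling in fluid with the tip still withdrawn and once after extending it slowly under the microscope. Counting the setae shed at each stage will show me where any loss occurs.

If there is a loss, I will first try recording the contents ahead of that stage and catching what comes free. Left and right contents get separate labeled vials. Then I can image the extended anatomy in ethanol under glass, stacking 30 photographs at 3×.

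The setae in M. minutus are probably left by the male at mating, which makes any that I recover worth comparing with both sexes for length, thickness and shape. I will also search the pouch wall for sockets as a sign of local growth. Males and females must have their own dishes and instruments, or I could transfer setae myself.

When writing, I need to examine both pouches and keep their form distinct from their filling. Those of M. minutus are symmetrical even with one full and one empty.

My rule will be to record both states and keep any contents whenever pouches or lodged material appear, and to finish all other females routinely.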